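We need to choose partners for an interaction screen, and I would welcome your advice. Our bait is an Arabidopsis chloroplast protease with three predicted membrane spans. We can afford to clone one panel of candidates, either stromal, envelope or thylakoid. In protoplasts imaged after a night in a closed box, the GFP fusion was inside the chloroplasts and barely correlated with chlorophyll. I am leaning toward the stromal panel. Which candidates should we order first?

Repeat the localization with illuminated cells before ordering anything. Chloroplasts keep importing protein in a dark box, but delivery to thylakoids can stall, so your images could send you to the wrong panel.

Raise donors on a reversed cycle of 12 hours light and 12 hours dark, so the overnight incubation matches their day. Divide the washed, transfected cells in W5 between two plates. Hold both at 22 °C for 12 hours, one at the plants' growth intensity and one covered. Co-transfect an inner envelope marker, since poor chlorophyll overlap also fits the envelope, and run a soluble stromal marker in both conditions.

Correlate the protease with chlorophyll and the envelope marker in about 16 cells per plate. If light raises its chlorophyll correlation toward 0.7 while the stromal marker remains distinct, choose the thylakoid panel. Strong overlap with the envelope marker favors the envelope panel. A stromal pattern on both plates supports your current choice.

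The light dependence is known from only one overexpressed protein and its truncations, so your protease may behave differently.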